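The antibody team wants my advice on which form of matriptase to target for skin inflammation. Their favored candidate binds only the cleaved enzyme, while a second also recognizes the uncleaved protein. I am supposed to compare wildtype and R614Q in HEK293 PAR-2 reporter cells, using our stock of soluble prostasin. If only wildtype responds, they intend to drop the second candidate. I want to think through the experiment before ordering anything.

I should test R614Q with coexpressed active, membrane-anchored prostasin and HAI-1 before anyone drops a candidate. Under those conditions it signals in HEK293 cells, although it is silent with soluble prostasin that works on wildtype. Our proposed assay would thus steer us away from a form of matriptase that can function, and the good wildtype control would make the error look convincing.

First, I'll obtain a full-length prostasin plasmid and verify that it encodes the active enzyme with its anchor intact. This is the choice that matters most.

Second, I'll set up 24-well transfections containing 100 ng apiece of the prostasin, matriptase, HAI-1 and PAR-2 plasmids per well. Each well also gets 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. HAI-1 stays fixed across conditions.

Third, alongside wildtype and R614Q, I'll include catalytically dead S805A matriptase, inactive S238A prostasin and each protease on its own. These all sit near background in this assay, which lets me attribute a signal to the two proteases working together.

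Fourth, I'll put the team's soluble treatment on that plate too, at the same HAI-1 level. After normalizing firefly to Renilla, I'll compare each format with its own wells lacking matriptase. An R614Q response restricted to cotransfection will show the team that their assay overlooks real activity. I should expect modest induction, and I accept losing control over prostasin dose and timing.

Finally, I need to word the advice properly. R614Q signals about as strongly as wildtype in this format, but I can't infer that the forms are equally potent. The small response could mask a difference, and so could HAI-1, which inhibits cleaved matriptase but seems to leave the zymogen alone.

I'll ask the team to keep the second antibody in play and to make their choice with the cotransfection results in front of them.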